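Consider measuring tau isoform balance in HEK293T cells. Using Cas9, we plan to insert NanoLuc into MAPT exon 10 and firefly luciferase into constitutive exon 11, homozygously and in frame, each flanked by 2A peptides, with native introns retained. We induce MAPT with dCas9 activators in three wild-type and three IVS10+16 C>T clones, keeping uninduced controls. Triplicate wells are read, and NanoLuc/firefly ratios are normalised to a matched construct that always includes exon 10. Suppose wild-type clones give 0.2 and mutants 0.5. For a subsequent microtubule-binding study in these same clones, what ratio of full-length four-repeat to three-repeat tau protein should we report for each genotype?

Let's draw the edited transcript and follow a ribosome along it. We start at tau's amino terminus and, if exon 10 is included, reach the first 2A peptide. There the ribosome skips a peptide bond, releasing the tau made so far. It makes NanoLuc, skips again, and continues through a short stretch of tau until the same thing happens around firefly in exon 11. We get two free luciferases and three separate pieces of tau. If exon 10 is excluded, we get firefly and two pieces of tau. Nothing rejoins them, and the breaks fall within the microtubule-binding repeat region.

Could enough intact tau survive to matter? Exon 11 is in both isoforms and every allele is edited, so we have no unmodified source. Skipping is imperfect, but a chain that escapes it at every site still carries one or two luciferases among its repeats, and cannot stand in for native tau.

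We should also ask whether the inserts alter splicing. Adding roughly 600 nucleotides to a 93-nucleotide exon rich in regulatory elements could shift baseline inclusion appreciably. However, both genotypes carry the same inserts, and the increase fits the known destabilisation of the splice-site hairpin by IVS10+16. We can reasonably read 0.2 and 0.5 as about 20% and 50% inclusion in the edited transcripts, or included-to-skipped ratios of 1:4 and 1:1, and check that by RT-PCR.

So we have no full-length four-repeat to three-repeat protein ratio to report for either genotype, because neither makes native full-length tau. A blot with antibodies against each end of tau should show mainly fragments. For microtubule binding, we should induce wild-type and mutant clones lacking the reporters and measure their isoforms directly, or rebuild the reporters with split inteins that excise themselves and ligate the tau segments.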